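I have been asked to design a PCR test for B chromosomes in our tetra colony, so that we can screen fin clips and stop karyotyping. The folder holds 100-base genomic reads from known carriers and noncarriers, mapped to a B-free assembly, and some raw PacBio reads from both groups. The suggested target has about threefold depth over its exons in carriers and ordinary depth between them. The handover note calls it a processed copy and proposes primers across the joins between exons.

Those primers will work only if the exons really touch on the B, and nothing here shows that yet. A complete copy with conserved exons and heavily diverged introns would give this same profile, because its short intronic reads would fail to map. Junction primers would then fail, and I would score carriers as noncarriers. I need the structure before I order anything.

1. I will scale each fish's depth by its genome-wide mean and take the carrier-to-noncarrier ratio R for exons and introns separately. For a single-copy diploid locus, 2R − 2 estimates the extra copies, so an exon ratio of 3 means about four, provided weak noncarrier coverage has not inflated it.

2. I will put both groups' PacBio reads through a genomic aligner. If carriers have excess depth through the whole gene, with far more variants in introns, I have a complete duplicate. That would hint at selection on the exons without proving function.

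3. Finding no excess would not exclude a retrocopy, since standard settings can miss its reads. I will realign candidates, including clipped and unmapped reads, with splice-aware GMAP and look for directly joined exons. This stays a separate run because it can leave most ordinary genomic reads unmapped.

4. If the long reads are too sparse, I will search the short reads for carrier-specific exon junctions and assemble clipped ends and unmapped mates. Do they enter the next exon or an unfamiliar intron? Clipping alone fits both. This fallback follows from the mechanism and is less established than comparing read types.

5. I will require one structure to explain all the alignments and recur in other carriers.

Joined exons would justify junction primers, while divergent introns would give me B-specific primer sites of their own. Without either, the target remains unresolved. Any assay gets checked on karyotyped fish first.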